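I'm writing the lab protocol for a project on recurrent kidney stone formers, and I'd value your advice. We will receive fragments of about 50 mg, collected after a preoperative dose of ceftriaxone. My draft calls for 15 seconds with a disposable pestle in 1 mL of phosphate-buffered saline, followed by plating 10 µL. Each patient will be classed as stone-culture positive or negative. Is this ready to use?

Bead beat each fragment instead, once for 15 seconds at around 8,000 rpm, with metal beads and your 1 mL of buffer in a reinforced tube. Confirm on spare stone that you get a slurry. After antibiotics, counts may hover near your one-colony limit of 100 CFU/mL, so organisms stranded in chunks can put a patient in the wrong group. Your pestle step could misclassify perhaps a quarter of positive patients, and killing during such brief beating seems too slight to offset the better release. That fraction is provisional, so verify it on weight-matched pairs.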